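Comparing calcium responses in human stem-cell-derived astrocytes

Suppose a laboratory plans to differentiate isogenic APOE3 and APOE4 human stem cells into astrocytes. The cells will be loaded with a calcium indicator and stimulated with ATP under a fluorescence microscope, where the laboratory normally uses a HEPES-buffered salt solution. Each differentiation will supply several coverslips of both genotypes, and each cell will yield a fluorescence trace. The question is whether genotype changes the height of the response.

The recording bath should be tested before the main experiment begins. In one pair of immortalized mouse astrocyte lines, APOE4 peaks after ATP are about 2.5 times as high as APOE3 peaks in 10% fetal bovine serum (FBS). Removing serum, or only its lipoproteins, lifts the APOE3 peaks to the APOE4 level within 2-5 minutes. Whether human astrocytes behave this way is not established, but equal peaks in saline alone could conceal a real difference. Serum-free B27 medium offers no safeguard, because it also hides the difference in the mouse lines.

The test proceeds as follows.

1. Divide sister coverslips of each genotype between the usual saline and the same saline with 10% FBS, making four groups. Match the temperature and pH.
2. Load the indicator identically in all groups, wash, and allow time for de-esterification, conventionally 20-30 minutes.
3. Give each coverslip five minutes to equilibrate in its assigned bath. Its perfusate and ATP solution must match that bath, so that the serum groups never lose their serum during recording.
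4. Record a baseline, apply 100 µM ATP, and measure the background-corrected peak rise above rest.
5. Confirm that the indicator is not saturated, for example by showing that ionomycin drives the signal well above the ATP peak. A saturated dye can make unequal responses look equal, and calls for a repeat with a lower-affinity indicator.
6. Carry out the comparison on three independent differentiations. For each, divide the mean APOE4 peak by the mean APOE3 peak, once for each bath.

The decision rests on whether this genotype gap depends on the bath. If it changes, run and report both conditions, since it is unknown which better represents the brain. If it stays the same and the dye has room to rise, continue in the usual saline.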